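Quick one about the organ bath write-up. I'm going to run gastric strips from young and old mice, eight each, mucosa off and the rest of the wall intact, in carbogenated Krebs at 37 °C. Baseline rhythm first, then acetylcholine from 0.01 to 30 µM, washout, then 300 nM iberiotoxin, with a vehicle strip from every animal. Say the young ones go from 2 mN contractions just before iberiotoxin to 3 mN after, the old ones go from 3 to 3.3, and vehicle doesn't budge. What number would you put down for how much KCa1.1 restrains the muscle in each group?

With only the mucosa removed, your strips still contain the myenteric plexus, so I did wonder whether transmitter release could contribute to the response. To distort this comparison, though, iberiotoxin would have to change ongoing release substantially, and by different amounts at the two ages. You aren't stimulating the nerves electrically, the acetylcholine has been washed out, and the vehicle strips show no drift afterwards. KCa1.1 is also abundant in smooth muscle, where blocking it directly increases excitability and calcium entry. That is much the likeliest source of the extra force, and the nerves wouldn't change the numbers I'd report.

I'd put down a 50% increase in contraction amplitude with iberiotoxin in young mice and a 10% increase in old mice, with the absolute changes of 1.0 and 0.3 mN alongside. If you want to express that as restraint, use the blocked amplitude as the denominator. The channel holds contractions about 33% below their unrestrained size in the young (1/3) and about 9% below in the old (0.3/3.3). Just say which definition you're using.

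Calculate the change for each strip against its own amplitude immediately before iberiotoxin, then compare ages with eight animals per group and give confidence intervals. Since vehicle is flat, there's essentially nothing to subtract. Your example would indicate a considerably weaker KCa1.1 brake in old stomach, which also fits its larger starting contractions.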